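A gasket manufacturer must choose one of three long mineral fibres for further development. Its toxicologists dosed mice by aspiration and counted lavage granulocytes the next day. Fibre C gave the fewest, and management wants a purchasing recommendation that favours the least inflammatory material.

**Do these counts justify buying C?**

They do not yet. Badly inflamed, congested lung may release few cells, which can reverse a ranking. How often this happens is unknown.

**What should precede the decision?**

Dose additional mice identically, including controls, and fix their lungs unlavaged at the same time point. Score every lobe blind for infiltrates, early granulomas and interstitial thickening.

**Which outcome would support C?**

Both its counts and its lesion scores must be low. Severe lesions would leave its rank unresolved and remove the grounds for preferring it.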